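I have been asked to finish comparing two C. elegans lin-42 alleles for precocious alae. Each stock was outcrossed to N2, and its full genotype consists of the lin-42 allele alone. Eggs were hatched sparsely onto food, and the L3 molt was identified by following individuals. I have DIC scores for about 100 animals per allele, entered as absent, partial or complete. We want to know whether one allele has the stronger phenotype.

These scores arise when seam cells lay down adult ridges a molt early, along either part or all of the body. The fraction of animals affected reflects everything in the strain, as well as how it was raised.

Could anything besides the alleles separate these stocks? I would worry if either carried an integrated multicopy hypodermal reporter, because some, including scm::gfp, can almost abolish early alae in a lin-42 null. Then I would need marked and unmarked mutants scored together. But each genotype here is just the lin-42 allele, so there is no reporter to test. These already are the unmarked baselines, and feeding and staging were handled alike.

I will go ahead with the ordinary analysis. For each allele, I will divide partial plus complete by the total to get the any-alae fraction, and complete by the total to get the complete-alae fraction. Each gets a Fisher's exact test between alleles, since similar overall penetrance can conceal quite different completeness. I will report the counts with confidence intervals and read a clear difference as a difference in allele strength.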